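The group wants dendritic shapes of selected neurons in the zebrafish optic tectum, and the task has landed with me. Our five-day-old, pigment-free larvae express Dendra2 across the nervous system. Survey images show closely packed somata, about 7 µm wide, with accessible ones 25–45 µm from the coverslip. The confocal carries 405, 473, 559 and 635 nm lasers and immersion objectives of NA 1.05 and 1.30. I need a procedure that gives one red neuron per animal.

Most people would first aim the 405 nm laser at the soma and turn its power down. That still converts protein along the beam's path, so I would get dendrites from several stacked neurons.

I'll use primed conversion instead. Blue light puts Dendra2 into a state lasting milliseconds, from which red light converts it. The double requirement is probably what localizes the effect. At high aperture with visible red light, the confocal needs no modification.

1. I'll choose NA 1.30. It should give an axial width of about 4–8 µm, whereas NA 1.05 would give around 12 µm, well beyond one soma.
2. I'll mount the head close to the glass and favor the shallowest targets. Around 20 µm is ideal, and near 50 µm the zone is already as large as these cells.
3. With a power meter at the sample, I'll set 2–4 µW for 473 nm and 1–2 mW for 635 nm, keeping red about 500-fold stronger.
4. I'll keep pixel dwell near 2 µs, because lingering broadens the zone.
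5. At the soma's midplane, I'll scan a 4–5 µm circle within its outline with both beams on together. I'll allow several seconds to a minute, looking with 559 nm between bouts.
6. If there is little red, I'll extend the scan or return in half an hour. More blue would bleach the protein. An underpowered red laser could mean several minutes of scanning.
7. I'll reslice a z-stack to look for red cells above and below. Spare animals will tell me the briefest exposure that my final imaging can detect.
8. I'll image the dendrites 2–4 hours later, once they have filled.

The widths are gel values, and I have no success rate for living tectum. I'll judge selectivity animal by animal and check that the neurons remain healthy.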